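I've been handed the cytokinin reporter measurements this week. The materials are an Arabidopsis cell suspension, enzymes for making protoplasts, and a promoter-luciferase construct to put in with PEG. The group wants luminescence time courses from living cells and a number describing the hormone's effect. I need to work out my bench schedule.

Reading the next morning would be convenient, but the plasmid won't wait for hormone to start expressing. With background B and induced signal S, my fold change is 1 + S/B. Letting B grow all night could leave me near one while the cells' own targets respond perfectly well.

So I'll transfect early, add 200 µM luciferin six hours after washing, and take an hour's baseline. Then I'll dose with 1 µM trans-zeatin or mock and continue reading. Six hours is only a starting estimate, so I'll check neighboring times in our culture.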